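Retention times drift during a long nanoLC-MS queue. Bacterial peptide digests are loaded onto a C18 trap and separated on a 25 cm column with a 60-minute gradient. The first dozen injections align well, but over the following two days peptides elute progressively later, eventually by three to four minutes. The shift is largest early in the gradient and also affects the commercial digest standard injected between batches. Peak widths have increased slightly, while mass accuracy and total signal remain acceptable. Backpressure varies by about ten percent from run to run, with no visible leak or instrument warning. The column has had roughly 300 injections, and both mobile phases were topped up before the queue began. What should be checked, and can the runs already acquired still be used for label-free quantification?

My best bet is a flow delivery fault, such as a tiny leak, trapped air or a sticking check valve. Delayed elution with variable pressure fits this, and the drifting standard clears your samples. Overlay early and late pressure traces first, then work through these checks.

1. Run the leak test and measure flow at the column outlet, since nanoliter leaks evaporate unseen. Falling pressure favors a leak, so remake the trap and column fittings and inspect the valve rotor seal.
2. Purge both pumps and recalibrate flow. Persistent pressure oscillation suggests check valves or piston seals.
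3. Replace both mobile phases completely with fresh, degassed solvent. Acetonitrile evaporation delays elution, although it wouldn't explain erratic pressure. Confirm that column temperature is stable too.
4. If pressure is climbing, disconnect the emitter, column and trap in turn to locate the restriction. Replace that part, trying the trap before the column if broadening persists.

Confirm the repair with three standard injections before restarting.

The existing runs are probably usable, because nonlinear alignment generally handles a smooth four-minute drift. Check that the alignment window covers it, then inspect the standards' peptide CVs (ideally a median below 20%), missing values and PCA by injection order. If conditions were randomized, include run order as a covariate. If they ran in blocks, or acquisition used scheduled windows, reinject a balanced subset or any samples with clipped peaks.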